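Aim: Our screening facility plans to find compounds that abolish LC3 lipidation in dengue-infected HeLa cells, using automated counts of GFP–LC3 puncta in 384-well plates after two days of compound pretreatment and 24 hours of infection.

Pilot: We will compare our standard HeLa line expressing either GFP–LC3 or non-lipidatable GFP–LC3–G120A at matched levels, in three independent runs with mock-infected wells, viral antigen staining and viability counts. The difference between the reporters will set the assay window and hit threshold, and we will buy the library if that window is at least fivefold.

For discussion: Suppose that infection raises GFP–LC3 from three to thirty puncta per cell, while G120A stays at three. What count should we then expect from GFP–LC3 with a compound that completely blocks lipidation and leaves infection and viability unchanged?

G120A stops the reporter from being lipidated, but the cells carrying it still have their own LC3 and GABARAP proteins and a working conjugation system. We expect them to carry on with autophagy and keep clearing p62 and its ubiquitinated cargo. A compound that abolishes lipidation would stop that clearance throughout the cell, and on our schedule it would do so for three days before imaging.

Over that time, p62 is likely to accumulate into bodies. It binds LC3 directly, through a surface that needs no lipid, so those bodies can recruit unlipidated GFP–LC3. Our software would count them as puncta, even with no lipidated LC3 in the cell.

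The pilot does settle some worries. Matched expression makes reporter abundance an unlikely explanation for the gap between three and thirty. But does that gap show that infection can recruit only lipidated LC3, or just that it prefers that form when both are present? G120A shares its cells with endogenous lipidated LC3, which we cannot see and which might fill the available binding sites. A complete inhibitor would remove that competitor. Viral or host proteins could then draw unlipidated reporter onto membranes, giving puncta even in cells with no p62 bodies.

The count could thus stay well above three, perhaps near thirty, and a threshold based on G120A risks discarding the compounds we want.

We should hold the purchase until we have tested both reporters in ATG5 knockout cells, with loss of LC3-II confirmed by blot. Mock wells of the same cells will show the background from p62 accumulation, so we can see what infection adds. If both reporters still respond to infection, counting puncta is the wrong assay for lipidation. We should buy only if infected parental and knockout cells differ at least fivefold with ordinary GFP–LC3.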